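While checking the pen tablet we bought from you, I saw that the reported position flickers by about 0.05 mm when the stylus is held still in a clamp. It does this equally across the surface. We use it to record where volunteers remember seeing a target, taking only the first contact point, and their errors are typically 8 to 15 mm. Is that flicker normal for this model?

Yes, flicker of about 0.05 mm is ordinary for a pen tablet, and it won't affect your measurements. I can't confirm the exact specification without the model number, but a small, even jitter across the surface is what you would expect from normal sensor noise, and it doesn't suggest a fault.

Your volunteers' errors are 160 to 300 times larger. Independent sources of noise add as squares, so combining 0.05 mm with an 8 mm spread gives about 8.0002 mm. Taking only the first contact point is therefore fine, and there is no need to average samples or add smoothing.

You can carry on collecting and use the data you already have as they are. Keep a note of the clamp result, as it gives you a handy figure for the equipment's static precision in your methods section.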